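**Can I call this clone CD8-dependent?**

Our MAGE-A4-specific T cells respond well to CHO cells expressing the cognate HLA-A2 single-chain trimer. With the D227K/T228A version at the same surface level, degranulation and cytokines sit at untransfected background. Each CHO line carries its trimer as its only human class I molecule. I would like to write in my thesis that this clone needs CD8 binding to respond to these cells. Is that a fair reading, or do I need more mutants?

**Best answer:** Yes, that is fair, and you need no more mutants.

D227K/T228A misleads people when they treat it as invisible to the TCR and then place it beside other HLA-A2 molecules. Even nonstimulatory neighbours can provide the missing CD8 binding and restore activation. Such experiments call for a change on the TCR-facing helices. V152E is the first one to try, subject to testing with each receptor, whereas K66A risks lingering recognition and poorer expression even with a covalently attached peptide.

Your trimer is the only human class I molecule on the cell, so there is no second HLA-A2 to provide that rescue. You are also using the mutation for its intended purpose, which is to ask whether CD8 binding matters.

Plot each activation marker for wild-type, mutant and untransfected cells across your independent repeats, and show the HLA-A2 histograms alongside so that readers can see the densities match. Then state that the response requires an intact CD8-binding site at the ligand density tested.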